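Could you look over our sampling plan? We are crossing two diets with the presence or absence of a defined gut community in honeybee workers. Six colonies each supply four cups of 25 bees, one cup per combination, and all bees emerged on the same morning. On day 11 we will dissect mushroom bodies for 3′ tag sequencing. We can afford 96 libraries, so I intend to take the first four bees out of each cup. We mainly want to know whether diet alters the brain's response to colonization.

Collect about twelve per cup at random, and leave the choice of four until you have their cuticular hydrocarbon profiles. Same-age workers separate into nurse-like and forager-like states by day 8, even in a dark incubator. One cup may have no forager-like bees and another more than half. That distinction can involve around tenfold more brain genes than colonization, and it is especially marked in the region you are dissecting. A few extra forager-like bees in one combination could pass for your interaction.

**At collection,** also catch returning pollen foragers and nurses with pollen-filled guts from your six hives. Take body and gut weights. Have someone blind to treatment grade the hypopharyngeal glands from 1 for degenerated to 5 for fully developed. Freeze the brain tissue and each gutted abdomen at −80°C under matching labels. Do not wash or grind the abdomens.

**For the chemistry,** give each abdomen ten minutes in hexane, reduce the extract to about 100 µL, and spread all four combinations evenly across GC–MS runs. Exclude failed extracts, non-hydrocarbons, compounds that never reach 0.1%, and compounds detected in fewer than half the samples of every combination. Express peaks as fractions of total hydrocarbon area.

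**To assign states,** apply Ward clustering to Euclidean distances and see where the hive bees land. Look for separation in a Bray–Curtis ordination, and for lower weights and smaller glands among forager-like bees. Keep an intermediate class if one appears.

**Before making libraries,** tabulate state by cup and combination. Test treatment effects on state in all sampled cup bees with a binomial mixed model, nesting cup within colony. If treatment shifts state, pick randomly and present results with and without adjustment, because matching would erase some real effect. Otherwise, apply a rule fixed now: equal state proportions across combinations, or only the commoner state if the other is rare.

**Finally,** fit expression ~ diet × microbiota + state + batch + (1 | colony/cup), and run a hypergeometric test for overlap between treatment and state genes. Matching has no directly tested benefit, so also inspect how your interaction estimates move when state is omitted.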